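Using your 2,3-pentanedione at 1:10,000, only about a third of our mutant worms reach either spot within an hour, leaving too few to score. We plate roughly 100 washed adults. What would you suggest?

I would first score the whole plate and run N2 alongside, because the low arrival rate may be your phenotype. At 1:10,000, 2,3-pentanedione is a fairly weak stimulus, and worms that cannot smell it will mostly wander without reaching either spot. Calculate the index as the number at the odorant minus the number at the control, divided by all worms on the plate, so every animal counts.

Where the other two thirds end up is the quickest clue. If they are scattered while N2 gathers at the odorant, a sensory defect is likely. Run 1:10,000, 1:1,000 and 1:100 to look for reduced sensitivity, but keep the lowest concentration in your experiments, since it is the usual test of AWC-OFF function and stronger doses can recruit other neurons. Add 1:1,000 diacetyl, sensed mainly by AWA, as a normal response would show that the mutant can travel and navigate.

If they remain near the origin or are still on their way, suspect slow movement. Compare the strains' dispersal after ten minutes on an odorless plate. For a slow mutant, score both strains at 90 or 120 minutes, or use a quadrant assay on 6 cm plates to shorten the journey. Report the fraction leaving the origin separately, and calculate a second index from those animals alone. If the mutants clump after washing, as touch-insensitive mec-4 worms can, these steps won't make up for missing the fresh gradient. In that case, let both strains disperse (about 15 minutes, but check) before adding odorant, add azide 5 minutes later, and calculate the index after more than 2 hours from worms at the two spots only.

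If N2 also does poorly, look at the setup. Wash three times to remove bacteria, wick away the loading drop, and use room-temperature plates with no surface moisture. Dilute the odorant fresh in ethanol and spot 1 µl just before starting, with 1 µl of 1 M azide at each spot. If N2 then responds to diacetyl but not to pentanedione, ask us for a fresh aliquot.

For the next attempt, use about 150 worms on each of three plates per condition, and repeat on three days. Chilling the plates at 4°C at the endpoint keeps the wanderers in place until you count them.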